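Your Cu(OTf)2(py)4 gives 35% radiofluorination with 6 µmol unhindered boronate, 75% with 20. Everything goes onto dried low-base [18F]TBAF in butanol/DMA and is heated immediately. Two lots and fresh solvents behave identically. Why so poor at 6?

Suspect the order of addition first. Combining everything and heating immediately can roughly halve conversion at low loading, and extra precursor masks the loss. Stirring copper with fluoride first may form a copper fluoride complex that eases transmetalation, though that mechanism is unproven.

Dissolve the dried TBAF in the butanol, add only the copper in DMA (6 µmol, about 4.1 mg) and stir for 5 minutes at room temperature. Then add 6 µmol of boronate in DMA and heat at 110 °C for 10 to 15 minutes, with butanol:DMA near 1:2. The gain may vary with substrate, so compare duplicates with and without the pre-stir.

Concentration also matters. Fluoride is present only in traces, so its capture depends on boronate concentration, while protodeboronation, oxidation and homocoupling consume precursor. Your numbers give no reason to suspect a bad reagent.

If conversion stays low, keep the pre-stir and run 6 µmol in about 30% of the present volume, for example 300 µL instead of 1 mL. Scale the copper so that all concentrations match the successful reaction. If you have kept copper constant so far, its ratio to boronate has more than tripled, which may also favor precursor loss. Use a small conical vial, retain an air headspace and rinse the area where the fluoride dried. Scale down the TBAF aliquot if possible, since even a small amount of base matters more with less precursor.

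To distinguish slow labeling from precursor depletion, sample the 6 µmol reaction at 2, 5, 10 and 20 minutes by radio-TLC and UV HPLC. If boronate remains and conversion is still climbing, concentrate or heat longer. If it disappears as conversion levels off, keep to about one equivalent of copper and lower the temperature by 10 °C. Assay the emptied vial too, as TLC misses fluoride left on the glass.

If you still need more precursor, 12 to 15 µmol is a reasonable compromise, or stay at 20 if supply and purification allow.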